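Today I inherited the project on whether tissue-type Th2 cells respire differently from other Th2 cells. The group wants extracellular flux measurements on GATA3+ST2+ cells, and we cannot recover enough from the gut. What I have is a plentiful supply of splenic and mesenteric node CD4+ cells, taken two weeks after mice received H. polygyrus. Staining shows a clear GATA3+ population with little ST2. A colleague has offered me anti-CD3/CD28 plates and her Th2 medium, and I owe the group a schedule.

These cells come from infected mice, which means their priming has already happened. What they lack is a tissue signal. On my colleague's plates they would expand as GATA3+ cells with hardly any ST2 or amphiregulin, and I would measure respiration in the wrong population. Adding IL-33 would help only slightly, because anti-CD3/CD28 keeps both the proportion and the count of ST2+ cells down. The mechanism is unknown. Worm antigen also gives ST2-negative cells, so I will avoid receptor stimulation altogether.

1. I will start with total CD4+ cells, without selecting for ST2, since many negative cells acquire it.
2. Each well of an uncoated 12-well plate gets 1.2 mL at 0.5 million cells/mL in RPMI 1640 with 10% FBS, 2 mM glutamine and 100 U/mL penicillin/streptomycin.
3. On day 0, I will add 100 U/mL human IL-2 and 25 ng/mL mouse IL-33, with no IL-4 or anti-IFN-γ. If I need more cells, I can include IL-25 and TSLP at 25 ng/mL each. Neither helps singly, and the resulting cells are less well described.
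4. The culture runs for five days with RPMI's usual arginine, about 1.1 mM. Arginine withdrawal, rapamycin and polyamine synthesis inhibitors would all impair development.
5. Alongside IL-2-only and anti-CD3/CD28 controls, I will judge conditions by absolute GATA3+ST2+FOXP3− counts. Roughly half of the IL-4-expressing cells should become ST2+.
6. I will look for increased CCR8, a KLRG1+ subset and amphiregulin after PMA/ionomycin. Supernatant amphiregulin is the sharper test, since IL-2-only cells can stain for it yet secrete essentially none.
7. The cultures stay mixed, so I will enrich before the flux assay, using the TSLP receptor in place of GATA3 to compare live ST2+ and ST2-negative cells.

My report will call them tissue-resident-like. They carry less CCR8 than tissue Th2 cells, and their ability to take up residence is unproven.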